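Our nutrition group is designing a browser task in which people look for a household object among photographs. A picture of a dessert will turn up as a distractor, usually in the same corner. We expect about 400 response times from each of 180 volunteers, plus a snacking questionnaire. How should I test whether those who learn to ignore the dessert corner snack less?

The standard move is to correlate snacking with other-corner minus usual-corner response time, but that assumes the difference ranks people dependably. In online search with colour singletons it doesn't, despite a robust average effect, and most of its apparent reliability goes when outliers do. I would take the same care with desserts.

Add dessert-free trials now. Subtracting their mean from the other-corner mean measures capture, or how distracting desserts are to begin with, which might itself relate to snacking.

Before interpreting anything, estimate reliability for suppression, capture and the questionnaire from 5,000 random half-splits, each corrected by 2r/(1+r). Run a minimum covariance determinant on odd versus even scores to find outliers, then repeat without them and report both versions. Your expected correlation cannot exceed √(suppression reliability × questionnaire reliability), and 180 volunteers give you good power only from about .2 upwards.

If the ceiling falls below that, improve the task first. If it is comfortably higher, use half the other-corner trials for suppression and the rest for capture, and give the snacking correlation before and after controlling for capture.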